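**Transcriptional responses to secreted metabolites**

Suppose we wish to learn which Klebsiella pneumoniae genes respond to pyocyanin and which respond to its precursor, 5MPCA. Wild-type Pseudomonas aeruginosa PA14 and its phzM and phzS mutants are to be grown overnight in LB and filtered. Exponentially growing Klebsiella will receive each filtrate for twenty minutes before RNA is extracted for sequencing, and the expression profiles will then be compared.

A pathway diagram does not establish what a filtrate contains. PhzS turns 5MPCA into pyocyanin, yet there is a P. aeruginosa strain whose phzS mutants, like their parent, accumulate little if any 5MPCA in overnight LB supernatant. If the same holds here, a flat expression profile would be misread as indifference to a compound that the cells barely met.

The default source is instead E. coli constitutively expressing phzA-G, phzM and a phzS allele frameshifted at T998. Grow it overnight in LB at 30 °C and filter the culture. Any selection antibiotic carries over, so use a resistant Klebsiella or omit selection, which is said to reduce yield. Prepare empty-vector filtrate identically, confirm that the target grows in it, and aerate all exposures.

Because findings vary among laboratories, examine early and overnight filtrates from the mutant, parent and producer by LC-MS at m/z 239.0815 before extracting RNA. A mutant that proves rich in 5MPCA can be compared with the phzM mutant. Otherwise, sequence cells exposed to verified producer filtrate against cells exposed to empty-vector filtrate.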